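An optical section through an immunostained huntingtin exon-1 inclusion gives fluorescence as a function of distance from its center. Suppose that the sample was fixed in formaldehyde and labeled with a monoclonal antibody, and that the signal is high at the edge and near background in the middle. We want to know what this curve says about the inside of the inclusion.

Fluorescence arises where protein is present, antibody arrives, and the epitope can be bound. Schematically, the background-subtracted signal at radius r is

S(r) = P(r) × A(r) × E(r),

where P is protein concentration, A is antibody access, and E combines epitope availability with binding efficiency. Any factor could darken the center, so one curve cannot justify blaming access.

Now add a second IgG to the same inclusion. P is shared, and a general barrier would lower A for both. Such a barrier therefore predicts two rings. If either antibody fills the center, general exclusion becomes unlikely, which points to E.

This dictates the procedure. Combine the rim-labeling clone with one against the pure proline repeats from a different host, alongside a nonexpressing control. Avoid retrieval, which could change A and E. Compare central line profiles, recording ringed, filled or unlabeled per antibody for inclusions found in either channel.

Report a filled ring as differing epitope availability. Two rings cannot separate the factors, so try further clones and leave the cause open if none fills it.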